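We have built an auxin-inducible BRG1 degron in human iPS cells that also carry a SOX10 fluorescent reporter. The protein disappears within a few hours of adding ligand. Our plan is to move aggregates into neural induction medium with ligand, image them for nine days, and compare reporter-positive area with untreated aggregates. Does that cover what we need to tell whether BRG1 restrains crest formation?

The most useful change is to deplete BRG1 before the aggregates meet induction medium. With simultaneous addition, cells begin responding while BRG1, or the chromatin state it maintained, is still there. The reporter could then stay dark even if BRG1 normally restrains crest.

Put your main group in ligand for 24 hours in pluripotency medium, then maintain it throughout induction. At transfer, section a few aggregates to verify that BRG1 is absent from the center as well as the edge, and that OCT4 and NANOG persist. Include vehicle and ligand-treated untagged cells.

Next, change one end of the exposure at a time. Hold the end at day 9 while delaying addition to day 0, 1, 2 or 3. Then hold addition at day −1 while withdrawing ligand on each of those days, measuring how soon protein returns. Adopt the shortest exposure that reproduces your main group.

A day's lead comes from ACBI1 in a single embryonic line and protocol, so treat it as a starting point that these comparisons will test.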